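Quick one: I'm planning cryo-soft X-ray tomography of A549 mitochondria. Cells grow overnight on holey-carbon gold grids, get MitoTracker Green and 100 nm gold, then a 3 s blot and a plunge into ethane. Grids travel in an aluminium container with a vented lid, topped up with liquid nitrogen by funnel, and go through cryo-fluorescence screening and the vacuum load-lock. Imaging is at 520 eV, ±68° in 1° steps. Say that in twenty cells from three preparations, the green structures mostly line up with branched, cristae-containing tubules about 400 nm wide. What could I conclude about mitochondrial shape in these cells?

The cell spends the night spreading on carbon, then meets dye, a wash, gold and blotting paper. These last minutes are its main chance to change, because mitochondria can fragment or swell within minutes of chemical or osmotic stress. Ordinary MitoTracker loading is mild, though, and a 3 s blot followed promptly by plunging leaves little time for drying or remodelling. Stress strong enough to mislead you would tend to give beads or swollen spheres with disrupted cristae, whereas branched 400 nm tubules are what healthy cells should contain.

In ethane, the cell stops within milliseconds, so the later waits and fluorescence screening cannot provoke a biological response. Its water could still crystallise if it warmed above roughly −135 °C, but grids kept under liquid nitrogen sit about 60 degrees below that. Frost could enter through the funnel or settle during transfers. At 520 eV, ice has an attenuation length of roughly 10 µm, so it would take micrometres of frost to cost much signal. Surface crystals might lose you some fields, but they cannot create intracellular tubules that match MitoTracker, and resolving cristae shows that these fields were clear enough.

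Finally, the frozen cell receives 137 exposures. The missing tilt angles stretch features somewhat along the beam and could merge two closely stacked tubules into an apparent branch. That matters for exact junction counts, but it cannot turn round mitochondria into long tubules in the specimen plane, which is also where you should measure widths.

You could conclude that the labelled mitochondria in the imaged regions of these A549 cells are predominantly branched, cristae-containing tubules about 400 nm wide, and that this very likely reflects their shape in life just before freezing.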